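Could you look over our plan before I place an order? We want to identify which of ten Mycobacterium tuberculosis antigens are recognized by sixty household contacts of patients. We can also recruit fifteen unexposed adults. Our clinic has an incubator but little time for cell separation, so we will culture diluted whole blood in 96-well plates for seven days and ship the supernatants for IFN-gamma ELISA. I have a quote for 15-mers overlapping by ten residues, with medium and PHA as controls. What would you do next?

Order recombinant proteins instead. Peptide pools that work overnight can give little or no IFN-gamma after a week in whole blood, probably because proteases remove them while proliferating cells still need stimulation. You could reject good antigens, and PHA would give no warning.

1. Specify low-endotoxin preparations. Calculate EU/mL in culture as EU/mg × µg/mL ÷ 1,000, and aim below about 0.1 as a precaution. At 5 µg/mL, that means less than 20 EU/mg.

2. Run a pilot, because the evidence is preliminary, degradation is unproven, and laboratories disagree. Contaminants may also exaggerate the advantage of protein. Test a known antigen, such as CFP-10, as peptides and protein, overnight and at seven days, in sensitized and unexposed people. Peptide responses that appear only overnight suggest a format artifact. Protein responses in unexposed people suggest contamination or cross-reactivity.

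3. Dilute blood 1:5 in RPMI with glutamine. Mix 100 µL with 100 µL of protein at 10 µg/mL, giving 1:10 blood and 5 µg/mL antigen. Confirm this scale in your pilot, since the approach rests on 1 mL cultures.

4. Keep medium and PHA, and add the known antigen as protein, plus an irrelevant protein produced the same way. These check antigen-driven responses and production contaminants, respectively.

5. Incubate at 37°C in 5% CO₂ for seven days, then harvest the supernatants.

6. Subtract each donor's medium value, and set positivity thresholds from your unexposed adults.

If some candidates are available only as peptides, test them in overnight whole blood or ELISpot, which favor circulating effector cells. Do not count on larger or repeated peptide doses, as those remedies are untested. Never rank peptide results against protein results, and never drop a candidate solely because its pool was negative at day seven.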